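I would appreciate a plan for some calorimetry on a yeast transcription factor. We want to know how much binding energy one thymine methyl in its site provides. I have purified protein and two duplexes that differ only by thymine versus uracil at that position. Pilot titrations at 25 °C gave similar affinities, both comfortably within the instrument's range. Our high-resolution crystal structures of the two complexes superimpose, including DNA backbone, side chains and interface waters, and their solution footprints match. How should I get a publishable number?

You can use the direct thymine versus uracil comparison. It becomes misleading when removing the methyl lets the complex adopt another arrangement, which may recover the lost energy. Without structural information, that possibility would call for a cytosine versus 5-methylcytosine comparison and footprints of free and bound DNA. You have already seen both complexes, however, and they agree in the crystal and in solution, so go ahead with your two duplexes.

1. Dialyze the protein and both DNAs against the same buffer, since mismatched buffers produce heats unrelated to binding.

2. Confirm that the duplexes are fully annealed, and measure all concentrations after dialysis. Concentration errors carry through to the fitted parameters.

3. Run at least three independent titrations per duplex at 25 °C. Use one protein preparation and alternate the duplexes, so that protein aging cannot masquerade as a substitution effect.

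4. Correct for dilution heats using a titration into buffer. Fit each run with the same binding model, and check that the stoichiometries agree and the residuals show no trend.

5. Calculate ΔΔG = RT ln[Kd(U)/Kd(T)], with RT equal to 0.59 kcal/mol. A positive value means that the methyl favors binding. For scale, a twofold ratio corresponds to about 0.4 kcal/mol.

6. Find the standard error of the mean ln Kd for each duplex. Square the two errors, add them, take the square root and multiply by RT. Use this standard error and the appropriate t value to construct a confidence interval.

7. Report the estimate and interval beside the structural overlay. If the interval is narrow and includes zero, conclude that the methyl supplies little binding energy under these conditions, and give the upper limit. If it is wide, add titrations before drawing a conclusion.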